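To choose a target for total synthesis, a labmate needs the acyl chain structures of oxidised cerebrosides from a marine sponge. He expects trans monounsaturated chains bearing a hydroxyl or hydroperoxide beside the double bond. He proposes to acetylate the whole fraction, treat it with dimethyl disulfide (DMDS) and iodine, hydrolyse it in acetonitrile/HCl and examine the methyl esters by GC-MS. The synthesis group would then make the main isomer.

Ordinarily one reads DMDS fragments as marking the original double bond, but here that could send the chemists after the wrong isomer. Some cerebrosides containing allylic acetates and alcohols yield mostly mono(methylthio) thioethers after this treatment and hydrolysis. A single trans allylic acetate can give two of them, and they narrow the position only to three carbons. Omitting acetylation is not a dependable fix. One free allylic alcohol, at least, forms the usual bis adduct within a day, but acetonitrile/HCl destroys it and leaves mainly thioethers.

He should divide the fraction first. A 1.4 mg portion goes through acetylation, reduction of the resulting enones with NaBH4 and cerium chloride, and four days of DMDS and iodine at room temperature. A 3.0 mg portion is hydrogenated over Adams' catalyst in ethanol for 10 hours, also at room temperature. Both are then hydrolysed, acetylated and methylated for GC-MS.

The saturated keto and acetoxy chains show which end of the allylic unit held oxygen, leaving the other two carbons as the double bond. He should nominate a synthetic target only once he has both results.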